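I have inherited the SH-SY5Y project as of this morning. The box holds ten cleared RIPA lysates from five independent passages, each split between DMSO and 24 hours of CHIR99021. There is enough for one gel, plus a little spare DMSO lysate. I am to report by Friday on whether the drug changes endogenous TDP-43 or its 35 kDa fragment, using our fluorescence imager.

What must this one blot do? It has to show a scarce band clearly enough that I could still measure it after losing more than half. That makes the primary my biggest decision.

My reflex would be Proteintech 10782-2-AP, since its immunogen overlaps the fragment. But overlap does not guarantee sensitivity at resting levels. I could get ten steady full-length bands, no usable fragment, and a mistaken report of no effect. I will start with Abcam ab57105. That preference comes from one lab and experience elsewhere is mixed, so my spare lysate goes towards checking both antibodies first.

Then I will run a 4–12% gel, wet-transfer to PVDF, incubate at 1:1,000 overnight at 4°C, and detect with near-infrared anti-mouse. I need a gentle scan and a bright one, measuring each band where it is unsaturated and free of spill.

With local background removed, I will compare both bands over loading control, and fragment over full-length, against DMSO. If both fragment ratios fall, I can report less soluble fragment, though I cannot say why.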